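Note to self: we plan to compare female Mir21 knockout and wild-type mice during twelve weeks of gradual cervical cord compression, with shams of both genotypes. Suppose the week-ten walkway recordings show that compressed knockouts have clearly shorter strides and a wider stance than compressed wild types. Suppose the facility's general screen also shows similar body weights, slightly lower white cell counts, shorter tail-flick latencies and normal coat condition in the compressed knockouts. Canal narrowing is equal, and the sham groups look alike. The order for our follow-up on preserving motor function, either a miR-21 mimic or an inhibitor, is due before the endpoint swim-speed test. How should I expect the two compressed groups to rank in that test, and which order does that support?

Shorter strides and a wider stance in the compressed knockouts look at first like worse cord damage, which would predict slower swimming and favour a mimic. But a walkway records how a mouse chooses to load its paws as well as how well it can move them, so I need to know what else differs.

Equal canal narrowing rules out a bigger mechanical insult, and the matching shams argue against an inborn gait difference. Similar weights and normal coats make size or general illness unlikely explanations. Slightly lower white counts say little about inflammation inside the cord.

The shorter tail-flick latencies are harder to dismiss. They suggest that the compressed knockouts are hypersensitive, and a mouse that finds paw contact painful may take short, guarded, widely placed steps despite good motor pathways. A faster flick could instead reflect lost descending inhibition from a worse lesion, but either way I cannot treat this gait as a clean motor measurement. Swimming removes most paw loading, so a deficit caused by guarding should largely disappear in water.

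That would only erase the knockouts' disadvantage, so the direction depends on what miR-21 does during slow compression. It can limit cell death, which favours a mimic, but it can also sustain microglial activation and scarring. Over twelve weeks, I expect persistent inflammation to matter more for the loss of motor neurons and tracts. Deleting miR-21 could therefore spare motor function even while sensory processing worsens.

I expect the compressed knockouts to swim faster than the compressed wild types, and I would order the inhibitor. I am only moderately confident, perhaps six chances in ten, because both the pain explanation and the motor protection are inferences. Before ordering, I would reanalyse the existing recordings at matched walking speeds for reduced paw contact suggesting guarding, and I would monitor pain sensitivity in the follow-up, since inhibition might worsen it.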